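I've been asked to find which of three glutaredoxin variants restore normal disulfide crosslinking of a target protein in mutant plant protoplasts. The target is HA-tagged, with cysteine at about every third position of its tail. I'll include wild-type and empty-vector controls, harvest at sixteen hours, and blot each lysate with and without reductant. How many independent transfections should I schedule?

Before counting replicates, I notice that I'm scoring whether something is attached when it has many ways to attach. If a little activity earns the full score, very different activities tie, however often I measure them. Phage plaque counts can understate a bacterial defense even when replicates agree, probably because an infection that yields fewer progeny still makes a plaque.

My oligomer band could be just as forgiving, since one disulfide probably keeps a subunit there as well as several do. Every non-reduced sample could be all oligomer, and every fully reduced one all monomer. A dead variant would then match wild type, and I'd call it a rescue.

So the first transfection goes to finding a partial reduction. I'll lyse both controls with N-ethylmaleimide, try 0, 1, 4, 10 and 30% β-mercaptoethanol, and heat everything at 98°C for ten minutes. Even the normally ample 4% may be only partial for this tail. I want a dose where wild type shows both monomer and oligomer and the controls separate. If I find one, I'll fix it and schedule three independent transfections to start.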